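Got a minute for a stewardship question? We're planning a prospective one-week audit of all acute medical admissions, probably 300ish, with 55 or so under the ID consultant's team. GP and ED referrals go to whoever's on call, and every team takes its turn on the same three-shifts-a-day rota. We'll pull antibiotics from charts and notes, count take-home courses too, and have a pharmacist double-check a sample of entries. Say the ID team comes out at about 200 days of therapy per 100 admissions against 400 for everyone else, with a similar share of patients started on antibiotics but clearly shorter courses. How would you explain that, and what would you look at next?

Let's follow an antibiotic day from admission to spreadsheet. First, the rota assigns the patient. Could ID get easier cases? In one week its shifts could be unusual, but allocation is close to random, and similar starting rates are mildly reassuring. We would need a large imbalance in long-course infections to halve use.

Next, the prescription can move to another ward or go home with the patient. Earlier discharge could hide days, but we count take-home courses. Provided we follow each admission to its end under the admitting team, little escapes.

Finally, we add up. Two drugs for one day count as two days of therapy, so monotherapy could lower ID's total. That may contribute, but it cannot explain courses that are shorter in calendar days.

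Our best explanation is therefore a real difference in prescribing: the ID team starts about as often but stops sooner, probably by setting shorter courses and stopping when infection looks unlikely. Its total is only about 110 days, so the twofold size is approximate.

Next we would compare duration by diagnosis and severity, checking that a few long courses aren't driving the gap, then examine 48 to 72 hour reviews and discharge prescriptions. Restarts, 30-day readmissions and deaths would flag any obvious harm.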